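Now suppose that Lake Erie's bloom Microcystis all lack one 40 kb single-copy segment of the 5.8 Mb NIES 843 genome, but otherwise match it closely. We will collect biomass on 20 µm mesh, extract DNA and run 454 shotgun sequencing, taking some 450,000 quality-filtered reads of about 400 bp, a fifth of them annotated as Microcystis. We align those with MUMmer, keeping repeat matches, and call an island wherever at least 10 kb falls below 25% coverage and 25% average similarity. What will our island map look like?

Let's start with how much Microcystis sequence we have. A fifth of 450,000 reads is 90,000, and at 400 bp each that gives us 36 Mb. Spread over 5.8 Mb, that is roughly sixfold coverage.

Sixfold sounds thin, so could we get false islands by chance? With random sampling, the fraction of bases left uncovered is about e to the minus 6.2, or roughly 0.2%. We expect a read to start every 65 bp or so, which means the gaps will typically be tens of bases long, occasionally a few hundred. A 10 kb window should receive about 155 reads, and to fall below 25% covered it would need to get only around seven. Chance effectively never does that. Real 454 coverage is lumpier than this model, and some reads are duplicates, but we would need a roughly twentyfold local shortfall sustained over 10 kb. Ordinary bias is unlikely to produce that.

Next, could repeats mislead us? Microcystis has many, and discarding ambiguous matches could leave artificial holes. We are keeping those matches, so shared repeats will be covered. Conversely, the missing segment is single-copy, so reads from elsewhere in the genome have little to align to within it. A stray match to a conserved gene would cover far too little to hide 40 kb.

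So we should see one island of about 40 kb, at the position of the missing segment, with almost no recruited reads inside it. Its edges should be resolved to within a few hundred bases in the alignments, or to the window size if we bin them. The rest of the reference will be covered almost continuously, at about sixfold depth and high similarity, with scattered tiny gaps far too short to be called as islands.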